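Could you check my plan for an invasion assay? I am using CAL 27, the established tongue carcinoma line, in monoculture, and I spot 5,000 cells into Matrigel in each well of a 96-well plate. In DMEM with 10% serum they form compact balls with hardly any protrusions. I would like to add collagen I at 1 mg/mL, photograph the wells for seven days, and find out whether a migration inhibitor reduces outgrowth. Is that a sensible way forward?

Compact balls arise because Matrigel resembles basement membrane and offers few fibres for carcinoma cells to travel along. Collagen I supplies those fibres, which is why it is the usual addition.

It becomes a liability when a densely spotted culture carries its own fibroblasts, as early-passage patient cultures often do. They pull on the collagen and can wreck the gel in about five days, so those cultures are better kept in pure Matrigel, with the medium driving invasion. Your wells hold only an established carcinoma line, so there are no fibroblasts to do this. Go ahead with the collagen.

Neutralise it on ice, mix it with cold Matrigel to your planned concentration, and let the gel set at 37°C with the cells in place. Keep your current medium. Use the same gel batch for vehicle and inhibitor wells, and photograph them daily. Compare outgrowth area with each well's starting area, and measure viability alongside it so that you do not mistake slower growth for reduced invasion.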